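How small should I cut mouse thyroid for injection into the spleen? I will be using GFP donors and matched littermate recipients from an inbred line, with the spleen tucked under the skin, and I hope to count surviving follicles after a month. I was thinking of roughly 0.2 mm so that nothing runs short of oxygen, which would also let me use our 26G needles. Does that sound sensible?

That could cost you the graft. Pieces that small, sent through a fine needle, are gone within a month, while 0.5–0.7 mm pieces through wider needles survive. The culprit might be the size or the delivery, and going bigger on both covers either possibility.

Experience differs between labs, so try equal masses of 0.2 and 0.7 mm pieces through the same 20G needle. Confirm arrival in a few mice on day one, and count follicles in the others at four weeks. For your main experiment, go with 0.7 mm and 20G.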